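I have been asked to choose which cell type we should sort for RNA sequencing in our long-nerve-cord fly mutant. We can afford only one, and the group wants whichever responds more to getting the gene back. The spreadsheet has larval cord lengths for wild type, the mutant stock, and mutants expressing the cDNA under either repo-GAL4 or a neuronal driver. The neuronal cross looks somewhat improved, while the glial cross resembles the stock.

I cannot rank these tissues yet, because each driver may shift its own starting point. Since repo-GAL4 disrupts a gene that glia need, it can worsen elongation, and my apparently unchanged glial cross could contain the larger correction. A neuronal driver that eased the defect would also flatter its cross. I will request mutants carrying each driver without the cDNA, with reporters matched. For each tissue I will calculate the driver-only mean minus the rescue mean, with a confidence interval. The sequencing order should wait for those two estimates.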